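A pharmacologist would naturally assume that if a response survives a knockout, the gene wasn't involved. But take lidocaine, which makes mouse nerves release a peptide. At 10 mM, release needs two ion channels. At 30 mM, another mechanism joins in, and nerves lacking both channels respond anyway.

Or take blood stem cells. Inhibitors that lower interferon signalling slow their expansion in one medium, but not in another containing albumin, where inflammatory signals possibly substitute. Both experiments can overlook a real dependence because they record only the end result.

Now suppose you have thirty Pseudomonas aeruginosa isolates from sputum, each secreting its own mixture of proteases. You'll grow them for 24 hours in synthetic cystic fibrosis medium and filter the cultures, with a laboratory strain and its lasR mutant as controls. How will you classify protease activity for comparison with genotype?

Notice the word "mixture". Whenever several agents can do one job, an absentee is easily missed. Your substrate, like the lidocaine dose, may decide who gets to contribute. The customary choice, hide powder azure, can make deficient clinical isolates look intact even while your laboratory pair behaves perfectly. Perhaps proteases that LasR doesn't control keep it going, though that's untested.

You couldn't deduce the better substrates, so I'll tell you: use casein and elastin. Match filtrates for harvest density, measure clearing on milk agar after 16 hours at 37°C, and read Elastin-Congo Red digestion at 495 nm. Set thresholds between proficient and deficient controls, blind to isolate genotype, and call an isolate intact only if it passes both.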